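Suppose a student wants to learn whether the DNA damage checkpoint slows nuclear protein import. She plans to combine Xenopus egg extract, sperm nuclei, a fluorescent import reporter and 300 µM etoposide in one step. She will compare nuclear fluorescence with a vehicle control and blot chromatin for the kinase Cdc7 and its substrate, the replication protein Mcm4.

**1. Would dimmer nuclei show that the checkpoint slows import?**

They would not. In Xenopus egg extract, this dose given alongside sperm stunts nuclei and reduces Cdc7 on chromatin, and Cdc7 stays low when the checkpoint is inhibited. If her reporter also suffers independently of the checkpoint, she would credit the wrong process. Laboratories get differing results, so she needs to examine her own extract.

**2. How should she set up the experiment?**

She should incubate sperm at 10 ng DNA/µl and 23 °C, adding vehicle or 300 µM etoposide at either 0 or 30 minutes. Each condition runs with and without 5 mM caffeine, a checkpoint inhibitor. At several matched times counted from sperm addition, she should measure reporter uptake and blot for chromatin-bound Cdc7, Mcm4 and a checkpoint marker. She should measure nuclear size at 90 minutes. Cdc7 and Mcm4 need separate scores, because caffeine brings back Mcm4's phosphorylation-dependent gel shift in this extract without bringing back Cdc7.

If only early addition gives small nuclei or caffeine-resistant Cdc7 loss, she should dose at 30 minutes, as long as the checkpoint marker still rises. If neither time does, her original timing stands. If both do, or late addition gives no checkpoint signal, she should try activating the checkpoint with aphidicolin or the restriction enzyme EcoRV and repeat the comparison.

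**3. Her bench mate asks, "Do we actually know why the Cdc7 goes down?" What should she say?**

The cause is unsettled. Etoposide traps topoisomerase II on DNA, and trapping it while sperm decondense probably impairs nuclear assembly and hence Cdc7 recruitment. The trapped enzyme could instead obstruct Cdc7 binding directly. The timing comparison is useful under either explanation, so she should run it first and let it set the schedule for her import experiment.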